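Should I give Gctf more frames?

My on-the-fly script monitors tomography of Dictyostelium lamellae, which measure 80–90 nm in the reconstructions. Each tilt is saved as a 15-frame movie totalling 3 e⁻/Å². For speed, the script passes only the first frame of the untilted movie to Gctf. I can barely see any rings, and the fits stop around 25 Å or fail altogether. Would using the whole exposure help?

Best answer: Yes, it should. Extra dose does little to extend untilted lamella fits once images have about 1–9 e⁻/Å², where the limit follows thickness and thinner milling is worth trying. Your lamellae are already very thin, however, and Gctf is seeing just 3/15 = 0.2 e⁻/Å². At that exposure, shot noise is the natural explanation.

Align all 15 frames, sum them without dose weighting, and fit the sum. Try a few saved movies first, checking that rings appear and the fitted resolution improves, then update your script.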